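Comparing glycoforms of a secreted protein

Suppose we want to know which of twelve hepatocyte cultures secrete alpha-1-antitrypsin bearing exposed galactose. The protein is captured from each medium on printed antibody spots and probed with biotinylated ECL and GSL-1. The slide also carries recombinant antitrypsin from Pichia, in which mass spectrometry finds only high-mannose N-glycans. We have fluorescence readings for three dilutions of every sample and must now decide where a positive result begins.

Most people would first set the cutoff from the yeast protein, since it lacks galactose. However, ECL, GSL-1 and EEL can bind such material, and the ECL and GSL-1 signals can exceed those of a galactosylated form. The cutoff would then hide real positives. Evidence is limited and laboratories disagree, so check your own preparation against buffer-only spots.

The better control is made from the test protein.

1. Digest aliquots with β1-4-galactosidase for ECL, or with α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Prepare mock digests alongside them, and verify removal independently.
2. Confirm equal capture with an antibody probe, and compare at dilutions where signal still rises with input.
3. Set each lectin's cutoff at the mean plus three standard deviations of replicate digested wells. Investigate first if these read well above buffer.
4. Call a culture positive only if it exceeds the cutoff and loses signal on digestion.

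Probe every sample with microvirin as well. High-mannose glycans are a plausible but unproven cause of the unexpected binding, so wherever they appear, an ECL or GSL-1 signal alone is ambiguous.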